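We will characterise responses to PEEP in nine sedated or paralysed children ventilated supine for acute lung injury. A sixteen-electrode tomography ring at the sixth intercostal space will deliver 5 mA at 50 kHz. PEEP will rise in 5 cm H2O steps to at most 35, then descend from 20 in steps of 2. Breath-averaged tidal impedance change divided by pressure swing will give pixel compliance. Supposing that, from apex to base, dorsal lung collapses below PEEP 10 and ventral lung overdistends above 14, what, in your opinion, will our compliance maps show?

Pixel compliance falls whenever tissue accepts less air per unit pressure, so both collapse and overdistension lower it. They are distinguished by the direction of the PEEP change that causes the loss.

One ring samples a thick slab of chest, which would mislead if other levels behaved differently, but here the behaviour runs from apex to base. The sixth space is also low enough for the diaphragm to encroach as PEEP falls. That could exaggerate the basal loss and blur its onset, but would not reverse the dorsal and ventral trends.

Expect ventral compliance to fall progressively above PEEP 14, markedly at the highest steps, while dorsal compliance improves with recruitment. Reopening may require more than 10 on the ascent, because opening pressures exceed closing pressures. On the descent, ventral compliance should recover between 20 and 14, and dorsal compliance should drop below about 10, shifting ventilation ventrally. The maps should show the best compromise at roughly 10 to 14 cm H2O.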